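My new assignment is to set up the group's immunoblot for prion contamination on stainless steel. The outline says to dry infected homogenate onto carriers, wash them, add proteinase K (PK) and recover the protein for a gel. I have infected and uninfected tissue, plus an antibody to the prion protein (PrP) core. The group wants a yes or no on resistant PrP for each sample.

I need to decide what counts as a yes. By habit I would look for bands 6–8 kDa lower after PK, but that expectation comes from digestion in suspension. On steel, resistant PrP may simply give fainter bands in the original positions. Demanding a shift would risk false negatives.

How, then, do I exclude failed digestion? I need uninfected carriers that are dried and washed identically. If their PrP is plainly visible without PK and gone with it, adsorption alone cannot explain survival on the infected ones.

I will run both carrier types and both homogenates with and without PK, starting at 25 µg/mL for 30 minutes at 37°C with shaking. Uninfected homogenate should clear, and infected homogenate should shift. Should uninfected carriers retain signal, I will titrate the enzyme until they clear. After that, persistent PrP on infected carriers is a yes at either height.

The unshifted pattern has little testing across strains, surfaces or digestion strengths, so my first run must establish ours. A blank lane will not prove that infectivity is gone.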